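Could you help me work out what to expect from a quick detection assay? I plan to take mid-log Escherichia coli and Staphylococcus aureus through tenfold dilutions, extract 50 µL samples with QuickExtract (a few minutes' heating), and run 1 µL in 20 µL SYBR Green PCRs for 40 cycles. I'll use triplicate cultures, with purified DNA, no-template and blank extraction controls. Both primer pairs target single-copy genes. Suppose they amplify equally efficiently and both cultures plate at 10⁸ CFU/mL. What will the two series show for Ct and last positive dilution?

SYBR Green reports double-stranded product, so Ct reflects accessible template rather than CFU. Undiluted culture supplies at most about 10⁵ CFU per reaction, less any dilution by extraction reagent. Equal release would give overlapping series.

Equal release is unlikely, however. Brief heating opens E. coli readily, whereas the thick, cross-linked peptidoglycan of S. aureus resists it. Staphylococcal clusters contain several genomes per CFU and PCR heating frees some more DNA, but mid-log E. coli also carries multiple copies, so full compensation is improbable. A tenfold deficit costs 3.3 cycles and one dilution, and purified DNA controls cannot reveal it.

Without any target, primer dimers or traces of E. coli DNA in the polymerase could still give late signals. Melt curves and the blanks should identify these.

Both series should rise about 3.3 cycles per dilution, but S. aureus will probably run later and disappear sooner. As rough estimates, E. coli should start near Ct 18 to 22 and remain positive to 10⁻⁴ or 10⁻⁵, with S. aureus 3 to 7 cycles later and failing one or two dilutions earlier. Pretreating a parallel aliquot with lysostaphin or bead beating would measure the lysis deficit and should narrow the gap.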